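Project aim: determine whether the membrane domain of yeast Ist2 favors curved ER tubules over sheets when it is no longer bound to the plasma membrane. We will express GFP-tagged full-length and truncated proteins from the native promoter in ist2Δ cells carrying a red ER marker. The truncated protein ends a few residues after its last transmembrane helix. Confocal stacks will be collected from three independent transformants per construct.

A long disordered linker seems to need anchoring at both ends to keep Ist2 well behaved. Removing only the plasma-membrane-binding tip leaves that linker dangling and can cause apparent aggregation. Our truncation removes the linker as well, so this cause is absent and a straightforward deletion comparison is appropriate.

We will subtract background, divide GFP by ER-marker intensity in tubules and sheets, and compare the tubule-to-sheet ratio between constructs, treating transformants as replicates. Because reports on such truncations are mixed, routine image review will confirm overlap with the ER marker.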